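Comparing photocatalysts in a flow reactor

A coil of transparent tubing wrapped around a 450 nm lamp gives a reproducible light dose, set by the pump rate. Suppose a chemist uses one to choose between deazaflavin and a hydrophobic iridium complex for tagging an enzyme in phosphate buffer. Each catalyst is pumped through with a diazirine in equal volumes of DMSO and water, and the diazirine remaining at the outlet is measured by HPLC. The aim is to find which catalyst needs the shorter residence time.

This feed keeps the iridium dissolved but handicaps its rival. Under the lamp, deazaflavin oxidises DMSO to dimethyl sulfone and decomposes faster as a result, so the outlet reading understates what it can do in buffer. Prepare its feed in phosphate-buffered saline, allowing only the DMSO that arrives with the stocks, about 2%. Leave the iridium complex in DMSO/water, and match concentrations, degassing and light. Include residence times short enough to leave some diazirine unreacted. Where solubility permits, run both catalysts in both feeds, giving most weight to buffer, where the enzyme will be tagged.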